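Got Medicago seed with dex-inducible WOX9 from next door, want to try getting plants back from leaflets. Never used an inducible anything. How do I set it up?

I'd add dex to your neighbours' usual leaflet protocol for a limited pulse, then remove it so embryos can mature. Ask them for the background, selection marker and whether the seed is homozygous. Assuming M. truncatula R108:

1. Dissolve dexamethasone at 10 mM in DMSO or ethanol and freeze aliquots at minus 20 °C. Add 1 mL per litre to autoclaved medium cooled to 55 °C, giving 10 µM.
2. Scarify, sterilise and germinate the seed. Growing plants in vitro saves bleaching leaves later.
3. Cut young, expanded leaflets at four to six weeks. Plate on SH-based medium with 4 mg/L 2,4-D and 0.5 mg/L BAP, in darkness at 24 °C.
4. Compare two and four weeks of dex against solvent alone, using about 20 explants each. Include wild type on dex, and subculture fortnightly.
5. At five to six weeks, move callus into the light without hormones or dex. Expect embryos over the next three to six weeks.
6. Root plantlets on half-strength SH, allowing three to four months from plating.

Keep the hormones initially, since WOX9 boosts embryogenesis but may not trigger it alone. If dex makes no difference, confirm the transgene by PCR and try 30 µM. If embryos form but stall, shorten the pulse. Pot up a few donors for more seed, too.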